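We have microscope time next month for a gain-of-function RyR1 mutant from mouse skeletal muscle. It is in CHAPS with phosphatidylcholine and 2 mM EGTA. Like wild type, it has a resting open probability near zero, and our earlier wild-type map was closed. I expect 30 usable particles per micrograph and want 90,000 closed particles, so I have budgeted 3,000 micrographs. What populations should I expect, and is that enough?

Your budget assumes that every particle is closed, but this mutant could be mostly open. CHAPS with lipid appears to favor opening, and weakened closed-state contacts can let that bias win. A closed wild-type map does not rule this out.

Before the session, compare both channels in bilayers containing 2 mM ATP at 40 nM free calcium. At rest, both are too quiet to distinguish. Much greater mutant activity means you should prepare for an open majority.

Next, run pilots of mutant and fresh wild type with the same detergent, buffer, support and processing. Call states from the inner helices and gate radius.

Divide the particles required by the product of usable particles per micrograph and the closed fraction. If a quarter were closed, you would need 90,000/(30 × 0.25), or 12,000 micrographs, plus a margin for poorer mutant resolution. If none are closed, try calcium-free calmodulin in both samples.

Report fractions only relative to the matched control. This behavior is documented for just one mutation, so trust your pilot over the forecast.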